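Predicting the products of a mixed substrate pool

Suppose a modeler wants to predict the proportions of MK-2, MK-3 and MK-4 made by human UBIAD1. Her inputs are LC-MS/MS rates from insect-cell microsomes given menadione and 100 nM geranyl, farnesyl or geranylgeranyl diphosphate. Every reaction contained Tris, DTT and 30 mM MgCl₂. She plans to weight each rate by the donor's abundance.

Relative rates from these microsomes depend on magnesium. Adding it stimulates the geranyl and farnesyl reactions up to 30 mM but suppresses the geranylgeranyl reaction, which is fastest without supplementation. Her conventional buffer therefore tilts the model against MK-4.

She should first measure each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, compare shared conditions with individual optima, and build each prediction from rates at one stated concentration. Because laboratories disagree and preparations vary, both magnesium and pH need checking in every preparation.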